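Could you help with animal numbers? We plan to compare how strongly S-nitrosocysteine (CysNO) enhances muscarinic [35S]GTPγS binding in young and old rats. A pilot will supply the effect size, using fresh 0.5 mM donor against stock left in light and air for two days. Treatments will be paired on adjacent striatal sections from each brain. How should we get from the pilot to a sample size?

Differences in receptor abundance between rats would be most people's concern, but pairing within brains largely handles that.

Your calculation does inherit anything the reference treatment does, because an active comparator becomes part of the estimated effect. In fly larvae, a supposedly inactive control toxin can itself weaken pheromone attraction, possibly through indirect toxicity, making the deficit from nerve silencing look smaller.

Your error runs the other way, since your treatments pull apart. Fresh CysNO enhances the muscarinic response, while two-day-old stock nearly abolishes receptor-stimulated binding, probably through breakdown products. You would overestimate enhancement and could order too few rats.

Put untreated and pH-matched vehicle sections in the pilot, and analyse aged stock as a separate treatment. Check specificity with fresh S-nitrosoglutathione and reversal by 1 mM dithiothreitol during labelling. Then calculate numbers from the between-rat variation in fresh-versus-untreated enhancement and the smallest age difference that matters.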